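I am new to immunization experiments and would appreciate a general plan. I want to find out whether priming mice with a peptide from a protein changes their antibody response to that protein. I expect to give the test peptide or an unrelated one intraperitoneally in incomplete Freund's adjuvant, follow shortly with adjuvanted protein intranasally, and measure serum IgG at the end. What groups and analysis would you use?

Most people would start by comparing the two peptide groups, perhaps after checking the control with a homology search or a quick pilot. That can give a false increase. At least one unrelated peptide depresses the anti-protein titer about threefold, so a test peptide that leaves it unchanged comes out ahead.

Those preliminary checks won't protect you. The peptide in question resembles neither the antigen nor mouse proteins. Limited evidence suggests that it elicits no detectable T cells or antibodies three days after priming, yet there is strong IgG against it after the full regimen. The drop is established for one viral glycoprotein and regimen in female BALB/c mice, and its cause and generality are unknown. The following design works whatever the cause.

1. Prime four groups with test peptide in adjuvant, control peptide in adjuvant, adjuvant alone, or buffer alone. The third matters most, because it reveals which peptide moved the titer. The fourth measures the adjuvant's effect.

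2. Immunize them all identically with protein, completing the entire schedule.

3. Take logs of the final titers, fit an ANOVA, and calculate confidence intervals for each peptide group minus adjuvant alone.

4. Where the control is lower, report that it suppressed the response and use adjuvant alone to evaluate the test peptide. Where the two agree within a narrow interval, accept the control for this readout and regimen. Where the interval settles nothing, add animals.

5. Test the final sera for antibodies to each peptide. Finding them against the control does not explain a drop, and finding them against the test peptide does not mean the whole-protein titer rose.

Never substitute a threefold correction for the missing group. Without peptide-free mice, you could say only that the groups differ, and would have to repeat the experiment. Order enough for four groups now, and call it an increase only when the test group surpasses both adjuvant alone and the control peptide.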